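Read hastily, every human B cell that binds a fluorescent streptococcal capsule sugar seems to recognise that capsule specifically. Others bind it too, probably through Siglec receptors for sialic acid, and they survive ordinary staining controls. A probe reports all its binding partners, including those nobody intended.

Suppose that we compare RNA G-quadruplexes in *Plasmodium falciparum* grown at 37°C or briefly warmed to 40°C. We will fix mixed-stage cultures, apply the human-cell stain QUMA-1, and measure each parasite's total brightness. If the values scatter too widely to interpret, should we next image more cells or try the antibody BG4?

Both options leave a borrowed claim of specificity untested, and unintended partners can contribute variation as well as brightness. RNA here corresponds to the capsule-specific cells, and DNA to the other binders, although the chemistry differs. Since DNA content rises as parasites mature, it could be driving the scatter.

In fixed parasites, QUMA-1 intensity overstates RNA: much is nuclear and DNase-sensitive, and only some is RNase-sensitive. BG4 also binds DNA quadruplexes, so try digestion next. Using matched stages, incubate permeabilised slides for an hour at 37°C with DNase (about 0.12 U/µl), RNases A and T1, or buffer. Add 1 µM QUMA-1 and DAPI, check that DNA digestion worked, and compare only the RNase-sensitive, DNase-resistant signal between temperatures.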